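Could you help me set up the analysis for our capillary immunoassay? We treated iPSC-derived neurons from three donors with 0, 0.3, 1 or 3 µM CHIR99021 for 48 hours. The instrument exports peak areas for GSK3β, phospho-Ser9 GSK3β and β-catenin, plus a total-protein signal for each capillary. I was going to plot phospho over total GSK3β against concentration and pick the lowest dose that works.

Choose the dose from β-catenin, because the denominator in your planned plot may itself respond to treatment. CHIR99021 can reduce the amount of GSK3β in addition to blocking it. This happens in SH-SY5Y cells after 24 hours at 10 µM and can happen in neurons, whichever instrument reads the lysate. Your curve could climb while phosphorylated protein stays flat.

1. Divide each peak area by its capillary's total-protein signal, then by the corresponding value for that donor's vehicle.
2. Plot the three targets separately. Keep samples with small GSK3β peaks if overall protein is comparable. If everything is weak, investigate loading or degradation.
3. Select the lowest dose that reproducibly lifts β-catenin beyond the spread of vehicle replicates. Establish that cutoff in several independent cultures, ideally with AXIN2 induction as confirmation.
4. Show the phospho/total ratio only beside its components. An ATP competitor does not need Ser9 phosphorylation, so leave that out of the decision.

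Neither the usual size nor the mechanism of the GSK3β decrease is established. Count it as support only if it repeats in your neurons.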